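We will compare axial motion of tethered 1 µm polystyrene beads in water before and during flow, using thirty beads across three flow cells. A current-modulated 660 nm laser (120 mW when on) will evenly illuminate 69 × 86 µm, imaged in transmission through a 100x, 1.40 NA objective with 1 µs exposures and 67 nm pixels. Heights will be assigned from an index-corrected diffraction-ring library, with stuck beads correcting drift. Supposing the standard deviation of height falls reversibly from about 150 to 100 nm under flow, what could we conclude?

I want to know what changes with flow besides the motion itself. The beads move downstream and probably closer to the glass, so they sample a different patch of illumination and a different part of the library. A constant refractive scaling error cancels in the ratio, but a height-dependent one need not. Still, the local scale would have to change by a third over a modest height shift. That is implausible with even illumination and an index-corrected library, and stuck beads should remove any common movement from the cell flexing under pressure.

Motion blur might not cancel either, because a taut tether fluctuates faster and is averaged more. But a 1 µm bead diffuses only about 1 nm along one axis in 1 µs, which is negligible against 100 nm.

Does so short an exposure leave too much noise? At full power it delivers roughly 4 × 10¹¹ photons over 1.3 million pixels, or 300,000 per pixel before losses, which is ample. Modulation could make brightness or background fringes vary between frames, but it does so with and without flow. To explain the result, about 110 nm of noise, added in quadrature, would have to vanish whenever flow starts. The stuck beads would expose noise on that scale, and a constant noise floor would only understate the fractional narrowing.

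I would conclude that flow really and reversibly confines the beads' axial motion, reducing its standard deviation by a third and its variance by about 55%. For roughly thermal, harmonic fluctuations, the effective axial stiffness rises about 2.25-fold, from 0.18 to 0.41 pN/µm. The likeliest cause is drag tensioning the tether and tilting it towards the floor. This stiffness belongs to the bead, tether and wall together, and does not imply that the tether's material properties changed.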